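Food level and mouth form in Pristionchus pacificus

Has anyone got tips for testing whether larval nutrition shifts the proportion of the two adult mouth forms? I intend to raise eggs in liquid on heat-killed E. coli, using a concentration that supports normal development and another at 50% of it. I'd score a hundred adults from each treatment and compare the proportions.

Find out whether the larvae mature at 50% before committing to it. If many arrest, your hundred adults will be a selected subset, and a shifted ratio could simply reflect which animals grew up.

In liquid cultures of C. elegans, cutting a sufficient heat-killed ration by half can produce dauers, whereas live food stretches much further. That comes from practical worm keeping rather than a charted dose response. The margin for Pristionchus is an open question, so don't count on any surplus.

Ordinarily I'd rear on full food and dilute only for adults, but mouth form is fixed during development, so you need a pilot. Give each ration three wells with 25–50 synchronized eggs per well, and include a 75% ration as a candidate fallback. From day 3, count adults and arrested larvae daily, stopping before any offspring mature.

The full-ration wells should fill with adults. Run the real comparison against the lowest ration that brings about as many eggs to adulthood, using the same batch of killed bacteria.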